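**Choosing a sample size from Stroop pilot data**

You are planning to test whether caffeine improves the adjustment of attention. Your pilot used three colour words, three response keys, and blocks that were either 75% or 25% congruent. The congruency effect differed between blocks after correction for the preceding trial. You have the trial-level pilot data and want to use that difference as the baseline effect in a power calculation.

A calculation based on that difference could size the study around an effect that requires no adjustment of attention. Words retrieve their most recent response across intervening trials, which one-trial corrections overlook. In this design, the resulting speed-up yields an interaction of about three quarters of the matching benefit.

**Diagnosis.** Using unfiltered data, look up each word's last occurrence in the same participant and block. Enter `match` as +0.5 if its response equals the currently required one, and −0.5 otherwise. Omit first occurrences and trials with a current, previous or last-occurrence error. Fit the multilevel `cong * block_type` model to the remaining trials with and without `match`. Retrieval does not explain the effect in every laboratory, so inspect your own adjusted estimate and confidence interval.

**Remedy.** If the interaction collapses, retrieval is enough to explain the pilot. If it persists, it may reflect either control or contingency learning. To target control, add diagnostic words with the same congruent proportion in both blocks, pilot those, and base the sample size on the smallest caffeine-related change in their interaction that would matter.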